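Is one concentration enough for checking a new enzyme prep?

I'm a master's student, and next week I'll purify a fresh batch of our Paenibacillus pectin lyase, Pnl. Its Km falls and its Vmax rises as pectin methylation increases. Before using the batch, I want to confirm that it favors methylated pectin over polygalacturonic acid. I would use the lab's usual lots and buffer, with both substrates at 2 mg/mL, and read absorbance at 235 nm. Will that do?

Most people would put the two substrates side by side at one generous concentration and compare the slopes, and for your purpose that is right.

That comparison goes wrong when an enzyme's preference lies mostly in Km. Rate ratios move toward the Vmax ratio as substrate increases, so a pectate lyase with similar Vmax values on two pectins can discriminate sharply at 0.1 mg/mL and hardly at all at 2 mg/mL. With Pnl, however, Vmax favors methylated pectin just as Km does, so adding substrate leaves the preference in place. Differences in pectin size also need attention when you assign a preference for the first time, but you are confirming an established one on familiar lots.

1. Prepare both substrates in your usual buffer to give 2 mg/mL in the reaction. Let them dissolve fully, and check that the pH matches.

2. Bring the solutions to assay temperature in quartz cuvettes or a UV-transparent plate. Include a blank without enzyme for each substrate.

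3. Try a few dilutions of the new batch on methylated pectin, and choose one that gives a straight trace for several minutes.

4. Add that same amount of enzyme to each substrate in triplicate and record absorbance at 235 nm. If you have a good aliquot of the previous batch, run it too.

5. Fit the early linear portion of each trace and subtract the corresponding blank slope. If polygalacturonic acid gives nothing above its blank, record its rate as below detection instead of dividing by a number near zero.

6. Write down both rates with the substrate concentration, lot numbers and protein concentration.

If methylated pectin is clearly the faster substrate, accept the batch as having the expected preference and start your experiments.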